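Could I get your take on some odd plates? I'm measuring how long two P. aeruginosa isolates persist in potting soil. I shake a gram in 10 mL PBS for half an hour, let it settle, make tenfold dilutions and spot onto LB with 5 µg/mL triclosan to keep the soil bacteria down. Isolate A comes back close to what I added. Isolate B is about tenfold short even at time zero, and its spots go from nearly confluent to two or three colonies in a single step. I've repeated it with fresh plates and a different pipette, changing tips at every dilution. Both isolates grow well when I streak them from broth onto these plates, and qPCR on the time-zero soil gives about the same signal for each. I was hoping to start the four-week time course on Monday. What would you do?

I suspect the half hour in PBS is sensitizing isolate B to triclosan. PBS can leave P. aeruginosa alive but unable to form colonies on LB-triclosan, and strains differ in how much. Your streaks from broth skip the PBS, and crowded cells seem to escape the effect, which would explain the sudden drop between dilutions. Equal qPCR signals suggest B went in at the right level, though they don't prove it's alive.

Before Monday, hold both isolates for half an hour in PBS or LB, dilute in the same liquid, and spot on plain LB, your triclosan plates, and Vogel-Bonner minimal (VBM) agar without triclosan. Neither fix below is established for soil, so do the same with spiked autoclaved soil, and read at 24 and 48 hours.

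- If B collapses only with PBS followed by triclosan, keep PBS and use VBM, which selects by metabolism. Or keep your plates and extract and dilute in LB, working quickly and cool to limit growth.
- If B falls short on triclosan even without PBS, or only after being in soil, change the selection. Use VBM or cetrimide, the latter with nalidixic acid if background is heavy, provided both isolates recover close to their LB counts. Pseudomonas isolation agar tends to lose fewer cells than LB-triclosan, but contains triclosan and needs the same check.
- If B is low from soil even on LB, it is probably clumping or settling with particles. Vortex with glass beads and sample before settling.

Start Monday if one combination recovers both isolates well, counts fall tenfold per dilution, and uninoculated, unautoclaved soil gives no lookalike colonies, since native pseudomonads may grow on VBM. Otherwise, delay a week and tag both with the same resistance marker. Don't just apply a tenfold correction, because the loss appears to depend on density and may change as cells age in soil.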